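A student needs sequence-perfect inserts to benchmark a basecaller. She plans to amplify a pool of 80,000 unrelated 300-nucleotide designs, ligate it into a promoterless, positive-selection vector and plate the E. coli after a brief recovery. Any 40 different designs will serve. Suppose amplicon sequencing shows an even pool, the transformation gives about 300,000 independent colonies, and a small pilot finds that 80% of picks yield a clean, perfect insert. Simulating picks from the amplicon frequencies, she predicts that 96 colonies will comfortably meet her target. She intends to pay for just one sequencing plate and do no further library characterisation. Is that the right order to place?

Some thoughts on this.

What does she need from the plate? At 80% success, 96 picks give about 77 perfect inserts, with a standard deviation near four. Would repeats eat into that? Those picks make roughly 2,900 pairs, and each pair has a one in 80,000 chance of matching. I'd usually expect no duplicates at all.

Could the PCR be doing more than copying? Late cycles can anneal unrelated strands through their shared primer ends. Amplicon sequencing would miss this, and the colonies could be mixed or rearranged. But the pilot looked at picks after cloning, and most were clean and perfect. That loss is already in her 80%, along with synthesis errors and empty vectors.

Could the vector favour a few designs? Positive selection can reject inserts that fail to disrupt the killer gene, and some inserts burden the host. Without a promoter driving the inserts, I expect little toxicity. Even losing half the designs would barely matter, since any 40 will serve. Ligation preferences are harmless for the same reason. The effective pool would have to shrink to around fifty designs to put her target in real doubt. I see nothing that would do that to an even pool of unrelated sequences of equal length.

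Does recovery multiply siblings? It can, but hers is brief, and 300,000 independent colonies make picking two siblings very unlikely.

What if the small pilot flattered her? At a true success rate of 60%, she would still expect about 58 perfect inserts. Falling below 40 would remain very unlikely.

So yes, I'm confident that one plate is the right order. She should pick her 96 colonies and go ahead without further library characterisation.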